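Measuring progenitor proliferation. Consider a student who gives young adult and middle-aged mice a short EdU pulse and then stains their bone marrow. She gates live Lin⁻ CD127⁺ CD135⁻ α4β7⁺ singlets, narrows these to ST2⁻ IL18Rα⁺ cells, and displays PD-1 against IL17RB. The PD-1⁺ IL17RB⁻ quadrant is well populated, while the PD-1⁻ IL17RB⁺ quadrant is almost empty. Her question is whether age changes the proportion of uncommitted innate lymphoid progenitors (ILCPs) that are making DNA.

A hasty report might say that these mice have almost no late ILC2-committed precursors, which the plot cannot show. Cells turn down α4β7 as they acquire IL17RB, so most late precursors were removed upstream. Anyone studying that stage must omit the α4β7 requirement and take the PD-1⁻ IL17RB⁺ quadrant of Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ cells. The IL18Rα gate can stay, because that receptor outlasts commitment.

The student's question, though, is about uncommitted progenitors. They precede the decline in α4β7 and sit comfortably within her gate. The sparse quadrant contributes to neither her numerator nor her denominator, and her conventional analysis is sound.

She should set the surface marker boundaries with fluorescence-minus-one controls, and the EdU threshold with identically processed marrow from a mouse given no EdU. For each animal, she divides the number of EdU⁺ events in the PD-1⁺ IL17RB⁻ quadrant by all events in that quadrant. She then compares these proportions between the two age groups, as planned.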